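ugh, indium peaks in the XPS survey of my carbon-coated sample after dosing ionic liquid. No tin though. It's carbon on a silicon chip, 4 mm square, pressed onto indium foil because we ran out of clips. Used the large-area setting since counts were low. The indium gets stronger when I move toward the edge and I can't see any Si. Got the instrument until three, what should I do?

You're almost certainly seeing the indium foil around the chip. The large-area setting can collect from beyond a 4 mm sample, and the signal rising toward the edge fits that. No tin argues against ITO, and no Si suggests the carbon is covering the chip. Your sample is probably fine.

Here's what I'd do before three:

1. Center the chip and optimize the height on F 1s or another peak unique to your liquid, since the foil will have carbon on it too.
2. Switch to a small spot or aperture, around 300 to 400 µm or less, and scan In 3d (about 444 and 452 eV) for a few minutes. If it disappears, you have your answer.
3. Recover counts with a higher pass energy and more sweeps. Try 100 to 160 eV for surveys and about 40 eV for regions. Stay at normal emission, since tilting lengthens the footprint.
4. Collect your most important regions first, then repeat the first one at the end, because ionic liquids can suffer beam damage during long runs.

If indium persists at the center with the small spot, some was probably smeared onto the face during pressing. Try two or three other positions, or a quick In 3d map, and measure on a clean patch.

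If the small-area counts are hopeless, remount on foil trimmed to hide completely beneath the chip, or on a small piece of conductive carbon tape if your facility allows it. Use clean tweezers, handle only the edges, and check that the pump-down leaves you enough time.

Otherwise, finish in large-area mode and note the foil contribution. In 3d doesn't overlap C 1s, N 1s or F 1s, but the foil's oxide and surface carbon will distort your O 1s and C 1s, and any liquid that landed on it will contribute too. Take a quick spectrum of the foil alone so you know what it adds.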